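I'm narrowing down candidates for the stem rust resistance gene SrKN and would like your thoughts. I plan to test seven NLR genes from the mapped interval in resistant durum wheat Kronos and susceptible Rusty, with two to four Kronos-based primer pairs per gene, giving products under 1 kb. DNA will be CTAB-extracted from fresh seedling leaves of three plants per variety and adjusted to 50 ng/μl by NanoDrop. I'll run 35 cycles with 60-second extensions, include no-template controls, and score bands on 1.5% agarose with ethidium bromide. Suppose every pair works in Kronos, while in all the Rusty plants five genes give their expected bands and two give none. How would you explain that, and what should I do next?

A PCR band requires both primer sites to be present, reasonably well matched and joined by intact template. One failed pair can reflect a small mismatch, but failure of several pairs across a gene points to its absence or substantial sequence divergence.

Degraded Rusty DNA could also remove bands, and NanoDrop readings would not reveal it. However, the same preparations amplify five other genes with products in the same size range. Degradation would not eliminate every amplicon from the same two genes in three plants while sparing the rest, so the template is adequate. The Kronos bands show that the primers work.

The best explanation is that these two NLR genes are deleted in Rusty, or so divergent that Kronos primers no longer recognise them. Both situations are common in NLR clusters, and if the genes are neighbours, a single deletion or haplotype difference could account for both.

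Put these two at the top of your SrKN list. Score them as dominant markers in your critical recombinants to confirm that they cosegregate with resistance, and check that Kronos expresses intact copies. Then test loss-of-function lines from the sequenced Kronos EMS mutant collection with a rust race avirulent on SrKN. Susceptibility in independent mutants of one gene, followed by transgenic complementation, would identify it. Keep the other five as lower-priority candidates, since a normal-sized band can still come from a nonfunctional allele.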